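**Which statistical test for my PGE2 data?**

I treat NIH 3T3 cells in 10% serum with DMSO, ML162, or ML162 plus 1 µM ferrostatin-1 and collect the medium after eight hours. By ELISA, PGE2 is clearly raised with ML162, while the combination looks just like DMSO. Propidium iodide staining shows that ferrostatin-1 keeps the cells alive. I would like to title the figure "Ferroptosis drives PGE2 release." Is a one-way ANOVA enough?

**Best answer**

No test on those three groups can justify the title, because you are missing ferrostatin-1 by itself. It can lower prostaglandin release from healthy mouse fibroblasts. Imagine that it cuts output to a quarter in any cell, while ML162 quadruples output. Your combination would land exactly on DMSO, yet ML162 would still be having its full effect.

Here is how to find out.

1. Plate five conditions together: DMSO (V), ML162 (I), ferrostatin-1 (F), the combination (IF), and wells holding only medium (M). Use the same serum and the same eight hours throughout. Count the cells and keep your death stain.

2. Check that F is within the ELISA's quantifiable range, since a reading at the floor makes the ratio unreliable. Compare F with V. If there is essentially no drop, your original interpretation of the rescue holds.

3. With independent repeats, fit `log(PGE2) ~ ML162 * ferrostatin`. The interaction in this two-way ANOVA asks whether IF/F differs from I/V, and it is the test you need. If IF/F sits near one and well below I/V, the rise was blocked beyond any basal effect. If the ratios are alike, general suppression could explain your figure. Show confidence intervals and actual concentrations.

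4. Require I to exceed both V and M before using the word "release." Serum brings oxylipins with it, and live cells clear many of them, so killing cells can raise a level without any added production.

5. Repeat with another inducer, such as erastin, and with FSP1-overexpressing cells, both induced and uninduced. Assay PGE2 again, as Ptgs2 qPCR cannot stand in for it.

Even then, avoid saying that death itself is required, because both rescues also block peroxidation. If you want to call the response specific to ferroptosis, compare other death pathways using TNF-free triggers, since TNF can raise PGE2 itself.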